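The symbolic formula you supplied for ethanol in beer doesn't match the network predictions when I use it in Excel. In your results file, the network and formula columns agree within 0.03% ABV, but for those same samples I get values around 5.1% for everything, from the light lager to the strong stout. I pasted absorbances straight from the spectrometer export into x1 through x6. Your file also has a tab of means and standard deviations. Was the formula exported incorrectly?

The export is probably fine, given that the formula matches the network in the results file. It almost certainly expects standardised inputs, which should have been stated beside it. Raw absorbances vary too little on that scale, so every beer comes out nearly the same.

1. Match x1 through x6 to their wavelengths and to their entries on the means and standard deviations tab.

2. Convert each absorbance by subtracting its mean and dividing by its standard deviation. For example, with absorbances in B2:G2, and means and standard deviations in B2:G2 and B3:G3 of a tab called Stats, enter =(B2-Stats!B$2)/Stats!B$3 in H2 and fill across and down. Always use these stored values, including for new beers.

3. Point the formula at the converted cells and test the lager and stout. Both should match the file's formula column to within rounding. Your outputs already look like % ABV, so they shouldn't need rescaling.

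If they still disagree, compare your absorbances with the stored means. A large mismatch suggests the wrong bands, or a baseline correction or other preprocessing that must come first. Also check Excel's syntax: a natural log needs LN, and a leading negative square must be written -(A1^2), because Excel evaluates -A1^2 as positive.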